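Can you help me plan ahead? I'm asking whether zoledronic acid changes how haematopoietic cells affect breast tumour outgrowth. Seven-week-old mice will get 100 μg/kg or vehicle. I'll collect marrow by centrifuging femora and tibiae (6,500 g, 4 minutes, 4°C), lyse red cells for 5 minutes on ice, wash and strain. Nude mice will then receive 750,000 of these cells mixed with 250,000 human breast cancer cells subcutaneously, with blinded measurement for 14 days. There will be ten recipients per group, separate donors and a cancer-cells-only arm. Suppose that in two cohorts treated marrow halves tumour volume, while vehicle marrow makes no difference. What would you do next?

Spinning long bones expels the loosely held marrow, while most osteoblasts, osteocytes and other firmly attached cells stay with the bone. Without enzymatic digestion, stromal and endothelial cells are recovered poorly, and straining removes clumps containing more of them. After red cell lysis, the suspension is overwhelmingly haematopoietic.

Could the remaining stromal cells explain the result? At roughly 1% or less, they would number several thousand at most against 250,000 cancer cells. They would have to go from having no net effect to halving tumour growth while outnumbered by dozens to one, which is unlikely. I would read your two cohorts as good evidence that zoledronic acid makes haematopoietic marrow cells tumour-suppressive, and move on to finding which cells are responsible.

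First, profile treated and vehicle marrow by flow cytometry at the same harvest time, counting stem and progenitor cells, monocytes, macrophages, neutrophils, and B, T and NK cells. Then sort the leading candidates, or begin with broad myeloid, lymphoid and lineage-negative fractions if the counts barely move. Repeat the co-injection with each fraction and with marrow depleted of it, keeping whole marrow as the reference. Comparing equal numbers of sorted cells from treated and vehicle donors will distinguish a change in abundance from a change in activity per cell. Meanwhile, stain the tumours for Ki-67, cleaved caspase-3 and CD31 to see whether proliferation, survival or blood supply was affected.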